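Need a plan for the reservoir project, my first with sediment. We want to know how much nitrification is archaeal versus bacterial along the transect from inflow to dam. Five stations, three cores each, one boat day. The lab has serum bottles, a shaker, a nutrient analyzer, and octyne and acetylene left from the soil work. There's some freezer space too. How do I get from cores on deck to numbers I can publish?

Measure potential rates in oxic slurries, splitting every core among control, octyne and acetylene treatments. That makes 45 bottles, with cores as your replicates. Practice on nearshore sediment first to settle the timing and compare octyne doses, since one that works in soil can leave bacteria active in sediment.

On the boat, keep cores upright, cool and dark under their own water. Record bottom temperature and oxygen, and collect two liters of bottom water per station. Within a day, slice and homogenize each core's top 1 to 2 cm. Save some for dry weight and freeze some for DNA, ideally at minus 80 °C.

Put 5 g in 50 mL of filtered site water with 250 µM ammonium, in bottles of at least 160 mL. Use your piloted octyne dose (starting from 4 µM dissolved) or 1% headspace acetylene. Shake in the dark at one temperature near field conditions, sampling by syringe at 0, 12, 24, 48 and 72 hours. Filter and freeze for nitrite plus nitrate. If nitrate falls under acetylene, suspect denitrification and use less sediment. Continue to two weeks, airing and redosing, then freeze sediment again.

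Fit the linear 72-hour slopes, subtract the acetylene rate, and report station means with confidence intervals per gram dry weight. Call the fractions octyne-sensitive and octyne-resistant potential nitrification. Reviewers will want archaeal, bacterial and comammox amoA counts before accepting the resistant part as archaeal, so send both frozen sets out for qPCR. Bacterial amoA rising alongside nitrate under octyne indicates incomplete inhibition. Check every station, since uneven inhibition could mimic a transect trend. Where bacteria grew, treat the resistant fraction as an upper bound on the archaeal share.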